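A measure that depends partly on signal strength can make strongly signalling samples seem superior in some quite different respect. In super-resolution microscopy, two proteins are judged to lie together by correlating their images. A scarce protein gives a patchy, noisy image, which probably depresses the correlation. Merely making more of it could then look like recruitment to its partner. Visibility has entered a number intended to describe location.

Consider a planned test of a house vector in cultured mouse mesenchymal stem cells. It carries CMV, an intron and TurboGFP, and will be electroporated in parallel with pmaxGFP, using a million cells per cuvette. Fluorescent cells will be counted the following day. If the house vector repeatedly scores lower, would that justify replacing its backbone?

The positive fraction corresponds to the correlation, and reporter brightness to protein abundance. The route is different, since faint cells are lost below a threshold, but the weaker signal again lowers the score. Specifically, TurboGFP gives dimmer cells and fewer positives when it replaces the related, aggregating GFP in pmaxGFP. An equally good backbone would therefore be expected to lose this contest.

A fair test needs the identical reporter in both vectors. Move the house insert, with its translation start context, into the kit backbone, and transfect all three plasmids in equimolar amounts on separate days. Compare percentages and intensities within days, and consider changing the house backbone only if it trails the kit backbone when both express TurboGFP.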